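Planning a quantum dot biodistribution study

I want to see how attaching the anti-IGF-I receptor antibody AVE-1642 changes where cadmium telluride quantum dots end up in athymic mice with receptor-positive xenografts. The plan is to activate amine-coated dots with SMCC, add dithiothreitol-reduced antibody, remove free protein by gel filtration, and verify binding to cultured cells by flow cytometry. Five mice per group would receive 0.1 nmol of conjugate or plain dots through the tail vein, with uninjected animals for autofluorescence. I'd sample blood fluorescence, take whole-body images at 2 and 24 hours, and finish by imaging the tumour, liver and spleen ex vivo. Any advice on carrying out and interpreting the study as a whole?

Let's imagine that flow cytometry looked good, yet we drew the wrong conclusion about targeting. What could have changed after injection? One candidate is the linkage. SMCC gives an amide at the dot and a thioether at the antibody, and that maleimide adduct can exchange with serum thiols. But loss generally takes days, whereas dots this size are usually cleared by liver and spleen within minutes to hours. To erase targeting, most dots would have to lose nearly all their antibody while still circulating. That is unlikely, and a 24-hour serum incubation followed by repeat binding would check it cheaply.

Next, we could have mistaken brightness for amount. Conjugation can alter quantum yield, and tissue absorbs light unevenly, especially in liver and spleen. We can handle this by measuring each preparation's fluorescence per mole, making blood standards, and comparing the same organ between groups. Cadmium measurement by ICP-MS would settle any surprising difference, including dimming from degradation.

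Finally, we could have credited the receptor for a change caused by coating the dots with protein. Antibody alters size, charge and macrophage recognition, and binding to cultured cells cannot reveal those effects. They could be substantial, but they are part of what we set out to measure, namely how attaching this antibody changes distribution. We only need an irrelevant-IgG conjugate or a receptor block if we want to call the change receptor-specific.

So we can go ahead with the design. We should remove dithiothreitol before coupling, quench leftover maleimide, check for aggregates, and use a resin that separates dots from free antibody. We should also sample blood within the first few minutes and keep imaging settings fixed. We'd expect liver and spleen to dominate in both groups, with modest tumour signal and perhaps little gain from the antibody. That outcome would most likely reflect rapid clearance and poor escape from vessels, even with a working conjugate.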